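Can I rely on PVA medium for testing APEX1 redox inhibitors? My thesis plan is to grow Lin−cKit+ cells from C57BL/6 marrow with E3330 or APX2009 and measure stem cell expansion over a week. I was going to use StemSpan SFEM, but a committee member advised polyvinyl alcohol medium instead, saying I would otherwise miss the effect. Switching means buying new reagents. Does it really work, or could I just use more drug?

Yes, you can rely on it for these inhibitors and these cells. In PVA, expect 5 µM E3330 or 2 µM APX2009 to leave you with about half as many phenotypic stem cells as vehicle after seven days. In SFEM, neither gives a detectable defect, and using more drug does not change that. Staying with SFEM could put a mistaken claim of dispensability in your thesis.

The reason is unsettled. Albumin in SFEM may bind the compounds, or the more abundant inflammatory cytokines may replace signaling that the drugs suppress. The switch works without your having to resolve this.

Here is how to run it.

1. Divide each mouse's cells among vehicle, E3330 and APX2009, so that every treated well has a control from the same donor.

2. Plate them in PVA medium at 100,000 cells/ml on fibronectin, and incubate at 5% oxygen.

3. Titrate around the doses above, choosing concentrations that act with minimal toxicity. Keep both compounds, because agreement between them strengthens the link to APEX1.

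4. Every two to three days, replace about 65% of the medium with fresh medium containing the appropriate inhibitor or vehicle.

5. On days 3 and 7, measure the absolute number of Lin−Sca-1+cKit+CD150+CD48− cells, for example with counting beads. Their percentage can go up even while you are losing them.

6. Calculate R = inhibitor count / vehicle count for each mouse. On day 7, expect a value near one half.

If you want the medium difference as a thesis figure, give the same donors matching SFEM wells. Work out log(R in PVA) − log(R in SFEM) per mouse and test those values against zero. A negative difference means that inhibition is stronger in PVA. That comparison is optional for your question, so buy the reagents and run your main experiment in PVA.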